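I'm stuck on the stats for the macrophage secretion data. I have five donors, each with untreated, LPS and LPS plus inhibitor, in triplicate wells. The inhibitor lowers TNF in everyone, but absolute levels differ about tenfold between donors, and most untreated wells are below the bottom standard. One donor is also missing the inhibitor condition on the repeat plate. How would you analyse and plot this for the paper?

I'd run a paired t-test on log-transformed TNF, comparing LPS with LPS plus inhibitor, with donors as your five replicates. Logs suit the tenfold spread because they compare proportional changes.

- Average the triplicates, calculate the log ratio of inhibitor to LPS within each plate, then average across plates for each donor. Testing these five values against zero is your paired test.
- For the incomplete donor, use only the plate with both conditions, so plate differences can't distort the ratio.
- Report untreated wells as below the quantification limit and leave them out of the test. Substituting zero or half the limit creates artificial precision.

Back-transform the mean log ratio and its 95% confidence interval, and report percentage inhibition with the exact p-value. A ratio of 0.40, for example, means 60% inhibition. Avoid the Wilcoxon test, since five pairs cannot give a two-sided p below 0.0625. A mixed model with donor and plate effects becomes worthwhile if you add doses or have more gaps.

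Plot all three conditions on a log axis, with one colour per donor and lines joining the paired LPS and inhibitor values. Mark the quantification limit with a dotted line and put unquantifiable samples on it as open symbols. A second panel showing each donor's ratio, with the geometric mean and interval, will make the consistency obvious.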